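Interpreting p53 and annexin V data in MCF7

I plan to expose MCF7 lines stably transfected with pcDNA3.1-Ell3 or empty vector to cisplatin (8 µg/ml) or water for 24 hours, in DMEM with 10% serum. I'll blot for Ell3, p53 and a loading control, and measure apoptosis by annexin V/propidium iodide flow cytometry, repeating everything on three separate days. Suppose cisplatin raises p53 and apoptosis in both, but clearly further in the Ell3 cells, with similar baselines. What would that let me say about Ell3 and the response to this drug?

The main question is whether the lines differ for reasons other than Ell3. Integration and selection can yield cells with an atypical p53 response, but the vector line has undergone the same procedure, and similar baselines argue against a chronically stressed Ell3 line. To explain the result, a chance difference would have to enhance both drug-induced p53 and death specifically in the Ell3 cells. That is unlikely with pools or several concordant clones. It is more plausible with one clone of each, in which case reversal by Ell3 knockdown would settle the attribution.

MCF7 cells also lack caspase-3, which could blunt the apoptotic readout. However, they can still expose phosphatidylserine and die through other caspases, and both lines share the deficiency, so it would not create the difference.

With overexpression confirmed on the blot, the result would support the conclusion that Ell3 enhances cisplatin-induced p53 accumulation and apoptosis in MCF7 cells at 8 µg/ml and 24 hours, with little effect on either at rest. It would not yet show that the extra death requires p53, that Ell3 stabilises the protein, or that endogenous Ell3 acts similarly. Those claims would need p53 knockdown, a half-life measurement and Ell3 depletion in parental cells, respectively.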